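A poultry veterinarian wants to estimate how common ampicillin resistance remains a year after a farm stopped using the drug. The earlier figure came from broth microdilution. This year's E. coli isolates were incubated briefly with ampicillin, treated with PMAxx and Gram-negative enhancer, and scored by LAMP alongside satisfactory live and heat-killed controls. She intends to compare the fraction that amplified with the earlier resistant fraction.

A quick comparison could show a decline that never happened. Amplification requires dye exclusion, and ampicillin plus enhancer can admit dye into resistant cells. If resistance has prevalence p and a fraction f of resistant isolates is silenced, apparent prevalence is p(1 − f), ignoring other errors. Controls that never met ampicillin reveal nothing about f. Therefore, test ampicillin-exposed resistant and susceptible strains with and without enhancer, keeping the condition that silences only the susceptible one. Expect dye alone, whereas tetracycline needs enhancer. Retest the negatives and confirm by microdilution before comparing years.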